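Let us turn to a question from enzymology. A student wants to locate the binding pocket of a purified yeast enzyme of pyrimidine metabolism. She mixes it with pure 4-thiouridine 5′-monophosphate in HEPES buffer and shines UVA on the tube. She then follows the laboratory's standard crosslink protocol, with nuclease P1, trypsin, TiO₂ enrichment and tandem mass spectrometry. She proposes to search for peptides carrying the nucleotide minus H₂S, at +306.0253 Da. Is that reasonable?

A hasty verdict would wrongly say that she has missed the main adduct. When labelled RNA goes through this protocol, a nucleotide with two phosphates, +385.9916 Da, can indeed dominate, possibly through breakdown of crosslinked dinucleotides. But her tube contained a free monophosphate. There was no RNA chain, and so no neighbouring nucleotide to supply another phosphate. Her proposal stands. Search +306.0253 Da as a cleavable adduct on any residue, allow at least two missed cleavages, and locate the contact from the fragment ions as usual.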